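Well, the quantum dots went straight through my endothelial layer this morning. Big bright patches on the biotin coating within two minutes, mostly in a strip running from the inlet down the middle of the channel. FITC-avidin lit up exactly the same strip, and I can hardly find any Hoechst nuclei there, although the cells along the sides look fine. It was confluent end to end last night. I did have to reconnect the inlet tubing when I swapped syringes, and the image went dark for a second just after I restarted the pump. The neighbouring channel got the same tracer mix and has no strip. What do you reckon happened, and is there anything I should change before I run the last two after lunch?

Almost certainly an air bubble got in when you reconnected the inlet and stripped the cells off as it passed. That explains the dark moment and the missing nuclei, and both tracers simply bound the exposed biotin. The neighbouring channel makes the tracer mix an unlikely culprit, so keep it as it is.

A pressure surge on restarting is the runner-up, and the same precautions cover both:

1. Warm the medium and loaded syringes to 37°C over lunch, since cold liquid releases gas as it warms. Keep spare medium in the incubator with the cap loose.
2. Avoid disconnecting if you can. Put both syringes on a three-way stopcock and prime every arm, tapping out trapped air. Add a primed bubble trap if you have one.
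3. If you must reconnect, stop the pump, let the pressure settle and clamp the tubing. Fill the port until it bulges and join it to a drop at the tubing tip, liquid to liquid.
4. Seat the pusher against the plunger and run a little to waste before opening the line to the cells. Release any clamps before starting, then ramp up over a minute or two while watching the inlet tubing. If you see air, stop and clear it upstream of the slide.
5. Scan each channel end to end in phase contrast before connecting and again under flow, just before the tracer arrives. If cells peel without any bubble, check the flow rate and the syringe diameter setting, especially if you changed syringe size.

Exclude this morning's channel from the permeability results, including the healthy-looking sides, since those cells may be injured and tracer can spread beneath them. Keep the images, though, because the bare strip is a handy reference for cell-free signal and shows that both probes and the coating work. If the last two still look confluent, go ahead and run them.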